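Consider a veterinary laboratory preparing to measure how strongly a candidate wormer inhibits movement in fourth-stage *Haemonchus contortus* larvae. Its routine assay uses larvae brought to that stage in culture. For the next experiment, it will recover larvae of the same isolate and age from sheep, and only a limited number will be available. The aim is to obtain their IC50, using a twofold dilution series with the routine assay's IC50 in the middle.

The customary approach is to bracket the known IC50 closely, but this assumes that rearing conditions leave sensitivity unchanged. In heartworm they do not, and larvae from mice are over a hundredfold less sensitive to moxidectin than cultured larvae of equal age. A gap even a fraction of that size would put the midpoint outside a narrow twofold series. *Haemonchus* may or may not behave similarly with this compound, so measure the difference before choosing the range.

Place a few sheep-derived and age-matched cultured larvae in parallel wells. Give them vehicle or the compound at 1, 10, 100 and approximately 300 times the cultured IC50, excluding concentrations that precipitate. Follow motility for six days, provided the vehicle controls remain healthy that long, and compare the sources at the same time point.

If the two respond alike, retain the routine series. If the sheep-derived larvae never reach 50% immotility, state that their IC50 exceeds the highest usable dose. If they cross at a different concentration, centre the twofold series there and commit the remaining larvae to it.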